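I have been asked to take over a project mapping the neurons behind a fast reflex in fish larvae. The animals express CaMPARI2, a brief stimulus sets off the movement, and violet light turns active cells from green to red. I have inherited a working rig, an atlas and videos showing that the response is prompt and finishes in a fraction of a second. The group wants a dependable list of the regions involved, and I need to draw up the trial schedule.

The best moment for photoconversion comes well after a brief response, roughly 500-750 ms from the stimulus. My instinct would be to chase the calcium with light at 250 ms, but that assumes convertibility peaks at once and then fades. It is apparently still climbing then, so I would get dimmer labeling and more scatter among animals. Slow indicator switching may be part of the reason.

I will therefore pencil in 405-nm light from 750 to 1,000 ms. I need about a hundred repeats, some 45 s apart, at around 1.1 W/cm². My comparison animals get everything the same, except that their light goes off just as the stimulus arrives, and I must see that they respond as often. For each atlas region, my score is log2 of an animal's red/green ratio over the control median.

I should not treat this timing as universal, since reports from other groups are uneven. I will try 250, 500, 750 and 1,000 ms on about ten larvae apiece, judging strength and consistency in regions I have named beforehand.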